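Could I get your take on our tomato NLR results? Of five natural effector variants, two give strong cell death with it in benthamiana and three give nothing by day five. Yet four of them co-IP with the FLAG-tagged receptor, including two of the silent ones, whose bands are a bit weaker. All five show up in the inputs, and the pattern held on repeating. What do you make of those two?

Most likely those two associate with the receptor but too weakly, or in the wrong way, to activate it. That is a familiar result with NLRs. Co-IP of overexpressed proteins can detect interactions below the threshold for signalling, and an effector can bind without making the contacts that drive the conformational change. The weaker bands favour the threshold explanation, though co-IP is only a rough guide to affinity.

The fifth variant is reassuring, since it is expressed but stays off the beads. Variants can differ in stickiness, however, so test both silent binders against an unrelated FLAG protein if you haven't already. Also compare inputs on unsaturated blots, because modestly lower accumulation could explain both the weaker bands and the missing response.

Next I would run a dose series, holding the receptor constant and taking each effector from an OD600 of about 0.05 to 0.8, balanced with an empty vector strain. Include effector-only patches, check protein levels and score to day seven, adding UV autofluorescence or ion leakage to catch weak responses. If the silent pair respond at high doses, they are weak activators. If they stay silent while the active pair still kill at much lower protein levels, binding is probably unproductive. In that case, coexpress each in excess with a limiting dose of an active variant. Suppression would suggest competition for the receptor, provided cell death triggered by an unrelated NLR is unaffected.

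Then align the five sequences, look for residues separating the active pair from the silent binders, and make reciprocal swaps. With a manageable number of differences, that is your quickest route to a mechanism. Harvest those co-IPs before any collapse, usually at 24 to 36 hours, since dying tissue loses protein and distorts comparisons.

For now, I would describe them as variants that associate in planta without triggering visible cell death. Whether they escape resistance needs an infection assay in tomato, as resistance can occur without it.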